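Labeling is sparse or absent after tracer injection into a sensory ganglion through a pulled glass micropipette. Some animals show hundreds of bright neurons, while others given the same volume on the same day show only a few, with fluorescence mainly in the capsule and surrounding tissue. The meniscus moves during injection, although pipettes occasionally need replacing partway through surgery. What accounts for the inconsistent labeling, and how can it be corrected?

Most likely, the tracer is going outside the ganglion in the poor cases. The tip either dimples the capsule without piercing it or sits so shallowly that tracer runs back along the track. A moving meniscus shows that fluid left the pipette, but the capsular fluorescence shows where it went.

Bevel the tips to about 20 to 40 µm, steady the ganglion and nick the capsule if it resists. Advance until the dimple relaxes, go slightly beyond your target depth, then withdraw about 50 µm. To limit reflux, inject at roughly 50 to 100 nL per minute, divide the volume between two sites and wait five minutes before withdrawing.

Tip damage is the next suspect. Pushing against the capsule can chip the glass, leaving a leaky track, or plug it until pressure releases a sudden bolus. Inspect the tip and eject a test droplet before each penetration, and check whether failures coincide with pipette changes.

The quickest test is to add about 0.1% Fast Green. A good injection spreads within the ganglion. Immediate pooling or a surface blister means the tip is too shallow, while dye climbing the shaft later means reflux. If you see either, stop, rinse and reposition. If results remain erratic, inject the peripheral nerve or target tissue instead, provided your tracer travels retrogradely.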